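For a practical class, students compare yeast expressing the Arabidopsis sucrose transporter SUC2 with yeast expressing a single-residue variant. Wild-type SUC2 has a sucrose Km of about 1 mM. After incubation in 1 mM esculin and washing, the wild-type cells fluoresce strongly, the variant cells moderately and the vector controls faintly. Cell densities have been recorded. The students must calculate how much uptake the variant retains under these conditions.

Fluorescence per OD600 is background plus transport: F = B + kVmax·S/(Km + S), where S is esculin concentration and k is a scaling constant. When Km greatly exceeds S, background can swallow the second term. Hence SUT4 types may need 8 mM at pH 5, verified by sucrose competition.

SUC2 has high affinity, however, and both strains exceed background, so 1 mM stands. Subtracting B and dividing cancels k, giving retained uptake as (Fvariant − B)/(Fwild type − B). Because laboratories report uneven results, check that replicate cultures agree.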